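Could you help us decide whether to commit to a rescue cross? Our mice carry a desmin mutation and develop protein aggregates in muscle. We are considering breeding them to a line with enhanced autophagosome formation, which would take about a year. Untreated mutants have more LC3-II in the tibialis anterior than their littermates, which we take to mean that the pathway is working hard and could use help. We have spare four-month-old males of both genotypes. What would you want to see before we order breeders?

I would want to see flux. Your extra LC3-II could also reflect poor clearance, in which case making more autophagosomes might not help.

1. Establish that you can measure flux in your colony, because the decision rests on this. Give fed wild types intraperitoneal colchicine at 0.4 mg/kg, or vehicle, at 0 and 24 hours, and dissect the tibialis anterior at 48 hours. LC3-II ordinarily increases, but this has not held in all laboratories.

2. Size the main cohort from the pilot's variability, as five animals per group will miss modest effects. Assign fed mice of each genotype to drug or vehicle.

3. If the pilot shows no increase, or you need to know how mutants respond to induction, duplicate those groups with food withdrawn during treatment. Keep the dose unchanged, since 0.6 mg/kg can cause deaths. A 48-hour fast can remove around 20% of body weight and reach humane endpoints, so obtain specific approval and ask your veterinarian whether the mutants are fit for it. Leave water available, watch closely, and establish the briefest fast that produces accumulation.

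4. Run both genotypes on shared blots, loading around 100 µg per lane, and correct LC3-II for loading. For each genotype and diet, subtract the vehicle average from the colchicine average. Test the genotype-by-colchicine interaction separately for each diet.

5. Support any difference with electron microscopic vesicle counts and LC3 mRNA measurements. Fasting can elevate p62, so that marker is insufficient by itself.

If both genotypes accumulate LC3-II well, turnover is functioning and the cross is more plausible, although rescue is not assured. If only wild types do, investigate clearance first. A difference under fasting supports a claim about induced flux alone. If fed wild types stay flat, basal flux is still unknown and should not decide the cross. Myotubes treated with 200 nm-scale bafilomycin A1, specifically 200 nM for 3.5 hours, may then expose a basal difference.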